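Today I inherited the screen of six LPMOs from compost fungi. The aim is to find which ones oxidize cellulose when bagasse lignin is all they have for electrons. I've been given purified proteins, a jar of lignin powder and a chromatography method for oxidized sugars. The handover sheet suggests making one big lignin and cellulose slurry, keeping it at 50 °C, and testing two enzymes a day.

That would give my later enzymes older slurry. I'd have guessed that soaking helps, since leached phenolics seem to move the electrons, but a warm day with cellulose can cut yield with everything still present. I could mistake that for a weak enzyme. I'll weigh dry portions instead and give each its cellulose, buffer and enzyme together.

The evidence is slight and other groups' findings vary, so I'll check one enzyme on replicate day-old and fresh slurries, matching reaction times. If the old-to-fresh ratio of blank-corrected oxidized peak areas falls clearly below one, stored slurry is out.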